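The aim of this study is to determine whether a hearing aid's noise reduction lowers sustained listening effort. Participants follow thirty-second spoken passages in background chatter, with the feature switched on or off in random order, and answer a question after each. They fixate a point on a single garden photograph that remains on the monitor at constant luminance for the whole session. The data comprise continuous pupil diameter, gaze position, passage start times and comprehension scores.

We will use a conventional late window. Such windows can mislead when different kinds of picture appear at trial onset, because image-specific responses, including brief constrictions, may begin within the first half-second. Our photograph never changes, so no trial contains a visual onset, and our hypothesis concerns only continuing effort.

Blinks will be removed and short gaps interpolated, using exclusion rules fixed before the conditions are unmasked. The baseline will be the second preceding each passage. The trial score will be mean diameter from two to thirty seconds minus that baseline, allowing time for the effort response to build.

Scores will be averaged by participant and setting, then compared with a paired t-test. We will report the on-minus-off difference and its 95% confidence interval, together with complete traces. We will check that baselines and gaze are comparable, and flag plateaus approaching 8 mm as possible ceilings. Smaller dilation with noise reduction, accompanied by equal or better comprehension, will be read as support for reduced effort.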